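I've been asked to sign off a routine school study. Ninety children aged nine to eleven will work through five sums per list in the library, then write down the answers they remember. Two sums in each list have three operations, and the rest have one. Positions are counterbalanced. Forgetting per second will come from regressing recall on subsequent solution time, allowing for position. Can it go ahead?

One thing bothers me: the predictor is tied to what kind of item gets scored. If some kinds score higher anyway, the slope partly describes a changing mixture. It's like finding disease genes distinctive in an interaction network, when much of the difference belongs to the biological functions they happen to perform.

My equivalent of function is the sum behind each answer. Every long sum uses up one of two slots, leaving less work, on average, to follow it. So long-sum answers gather at short delays. If they're harder to remember, I'll report too slow a rate of loss.

And in children they are harder, despite counterbalancing, and despite the clock starting only when the sum is solved. I need that cost as its own term. Before approving, I'll have lengths assigned independently, with varying numbers of long sums per list. The logistic regression will include child, categorical position and own-sum length alongside subsequent solution time, and I'll take the rate from that fit.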